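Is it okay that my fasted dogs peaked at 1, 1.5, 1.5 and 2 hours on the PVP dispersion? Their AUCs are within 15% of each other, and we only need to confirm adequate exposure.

Yes, that's fine. Peaks between 1 and 2 hours are normal for a PVP dispersion in fasted dogs, and AUCs within 15% of each other are tight for four animals. The spread in Tmax is what you'd expect from ordinary differences in gastric emptying, and it probably amounts to just one sampling interval either side of the median. There's no reason to repeat the study or change the formulation.

To confirm adequate exposure, compare the AUCs with the target you set for efficacy or your tox margin. If the lowest dog clears it comfortably, you have your answer. Use Cmax or the trough concentration instead if that is how the target was defined. If the target came from another species, compare unbound exposures, since plasma protein binding can differ.

For the write-up, report Tmax as a median of 1.5 hours with a range of 1 to 2 hours, because it can only fall on the times you sampled. Give AUC and Cmax as geometric means with CVs, alongside the individual values. AUC to the last measurable time point is enough if it already exceeds the target.

For the next study, keep the same fasting period, water volume and sampling times so that the results compare directly. Store the remaining dispersion tightly sealed with desiccant, since PVP picks up moisture readily and that can let the drug crystallize between studies.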